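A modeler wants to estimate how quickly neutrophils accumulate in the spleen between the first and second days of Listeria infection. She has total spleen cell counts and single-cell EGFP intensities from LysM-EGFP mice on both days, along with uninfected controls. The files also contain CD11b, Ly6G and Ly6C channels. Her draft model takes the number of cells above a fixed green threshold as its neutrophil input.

With N neutrophils and M monocytes, the threshold counts aN + bM, where a and b are the fractions of each exceeding it. At rest, a is near one and b near zero, giving roughly N.

Established infection makes the two EGFP distributions nearly coincide. Then b approaches a, and the count becomes a(N + M). Its slope mixes both populations with any change in brightness.

She should therefore fit accumulation to CD11b-positive, Ly6G-positive, Ly6C-intermediate counts. The exact overlap is poorly established, so she should measure a and b each day in antibody-defined populations.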